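Dear student,

Whatever you forbid a model to contain, it will try to imitate with the parts it has left. People who probe oil-water microemulsions with neutrons usually allow a single fuzzy step at the interface. Sugar surfactants probably add a second layer, and the fit then reports too much interface, and too smooth a one, while still following the data nicely.

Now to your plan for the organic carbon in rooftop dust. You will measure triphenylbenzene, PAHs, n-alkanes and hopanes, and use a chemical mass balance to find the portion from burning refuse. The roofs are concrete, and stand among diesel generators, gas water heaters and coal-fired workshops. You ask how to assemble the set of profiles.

If you skipped the heaters as trivial, they would be your forbidden layer, and refuse smoke could do the imitating. I suspect it would claim their PAHs, and you would overstate refuse burning. Dust differs from airborne particles, so this needs testing.

In air, the warning is that triphenylbenzene doesn't secure the garbage figure. From what little is known, omitting gas at 1–2% of organic carbon can enlarge it by around half, and reduce unassigned carbon, without spoiling the fit. The neutron people may have to withhold their numbers, but you can simply add the term. Put a gas profile in your base run, then take out only that profile. Compare all the sources, see whether triphenylbenzene becomes overpredicted, and bring me both results.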